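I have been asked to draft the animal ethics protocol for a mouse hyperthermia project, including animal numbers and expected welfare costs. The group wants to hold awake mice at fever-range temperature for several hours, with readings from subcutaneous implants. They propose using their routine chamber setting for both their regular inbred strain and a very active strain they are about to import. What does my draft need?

My welfare estimate depends on how hot the imported mice get. Suitable settings can differ by about 5 °C between strains, and a cool resting temperature offers no guarantee. I can safely write, "This strain may overheat at the routine setting." Writing "Its activity will cause overheating" would assert both an outcome and a cause I cannot support.

I will budget for two or three newcomers, monitored beside regular mice about 5 °C below routine, with a vet-approved removal temperature. If they run hotter, we will first try their own lower setting. I will make the main study conditional on a full session in range.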